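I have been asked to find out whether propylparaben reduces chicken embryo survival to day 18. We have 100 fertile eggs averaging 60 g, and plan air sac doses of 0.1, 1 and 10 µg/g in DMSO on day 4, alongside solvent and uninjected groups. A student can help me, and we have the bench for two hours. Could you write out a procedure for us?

Build the session around one rule: each injected egg is sealed and lying on its side before the next is picked up. With two people, it is tempting to have one inject a tray and pass it over for sealing. However, just a few minutes upright after dosing is said to increase mortality. The embryo rides on top of the yolk, where it probably encounters concentrated DMSO under the air sac. Unequal waits could then look like a paraben effect.

1. Incubate the eggs horizontally at 37.5°C and 60% humidity.
2. On day 4, candle them, outline the air sacs and allocate live embryos at random. Mix the groups throughout the running order.
3. Calculate each concentration in µg/µl as dose in µg/g times egg mass in grams, divided by volume in µl. For 20 µl, you need 0.3, 3 and 30 µg/µl.
4. Put solutions, labels, molten paraffin and a rack for horizontal eggs within reach.
5. Disinfect the blunt end of a single egg, drill over its air sac and release 20 µl onto the inner shell membrane without breaking it.
6. **Seal it and turn it onto its side immediately, aiming for seconds.** Let your student keep the records and watch that no dosed egg is left standing.
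7. Move the eggs, still horizontal, into random incubator positions. Allow no upright soaking period, and turn them every six hours.
8. Candle regularly through day 18.

Rehearse first with spare solvent-injected and uninjected eggs, since the warning comes from practical experience and neither its size nor its cause is established. Hope to lose no more than about a tenth. If solvent losses are much heavier, look at standing time and membrane injury, then consider a smaller volume.

If survival is unaffected, assay plasma or tissue from a few embryos per dose to establish that the compound reached them.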